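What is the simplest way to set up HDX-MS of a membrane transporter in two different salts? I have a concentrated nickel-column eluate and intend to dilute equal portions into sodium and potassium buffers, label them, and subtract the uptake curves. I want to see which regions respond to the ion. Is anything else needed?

Remove the imidazole first. Use dialysis or gel filtration into each buffer, maintain detergent and lipids, and recheck ligand binding. Equal carryover can affect just one state: in the serotonin transporter, imidazole can elevate TM10 and TM12/C-terminal exchange in potassium yet leave the sodium state largely unchanged, imitating an ion effect.

That is only one protein in detergent, so yours may differ. To justify dilution, test exchanged protein in both salts, with and without imidazole at your carryover levels and matched pH. A sodium-only control can miss the problem entirely.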